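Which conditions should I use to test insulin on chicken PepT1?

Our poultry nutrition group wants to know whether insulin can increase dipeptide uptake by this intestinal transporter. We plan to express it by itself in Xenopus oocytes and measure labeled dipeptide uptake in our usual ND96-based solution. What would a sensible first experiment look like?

Run one batch of oocytes in two buffers, your usual solution and the same solution with NaCl in place of its KCl. Keep their pH identical, since PepT1 is proton-coupled.

The reason comes from human GLUT9 urate uptake. Through the oocyte's receptor, insulin roughly triples GLUT9a activity without K⁺, while nothing detectable happens in ND96. That doesn't establish the same behavior for PepT1, but it makes ND96 alone a poor basis for saying no.

Let the cells express in normal ND96. Then treat and assay in each buffer, with and without 1 μM insulin, subtracting water-injected controls for all four conditions. Give the absolute gain as well as the fold change, because a shifted baseline changes the ratio.

If neither buffer shows stimulation, check that dipeptide uptake exceeds background and rises linearly with time. Also confirm that insulin stimulates GLUT9a urate uptake without K⁺ at pH 7.4 in that batch, so inject some for this at the outset. If those checks pass, accept the negative.

If both buffers show similar stimulation, stick with your usual one. If they differ, publish both and proceed with whichever gives the clearer response.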